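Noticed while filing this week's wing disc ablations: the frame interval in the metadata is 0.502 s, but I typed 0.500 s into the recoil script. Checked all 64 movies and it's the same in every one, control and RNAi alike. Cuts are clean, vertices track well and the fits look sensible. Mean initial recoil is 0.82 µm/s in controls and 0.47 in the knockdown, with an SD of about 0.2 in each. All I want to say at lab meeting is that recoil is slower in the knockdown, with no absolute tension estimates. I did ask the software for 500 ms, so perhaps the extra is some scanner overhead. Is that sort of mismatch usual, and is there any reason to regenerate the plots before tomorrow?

Yes, that sort of mismatch is usual, and there's no need to regenerate the plots for tomorrow. The actual frame interval often differs slightly from the requested one because of line timing, flyback or software overhead, so your explanation is plausible.

Using 0.500 s instead of 0.502 s makes every velocity 0.4% too high. Corrected, your means would be about 0.817 and 0.468 µm/s, which still round to 0.82 and 0.47. Because the same factor applies to all 64 movies, the knockdown remains about 43% slower, and the p value from a t test or rank test is unchanged. Any fitted relaxation times would simply be 0.4% longer.

Go ahead and say that recoil is slower in the knockdown. When you next edit the script, have it read the interval from the metadata, so that the final figures use the exact value and a future change in scan settings can't slip through.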